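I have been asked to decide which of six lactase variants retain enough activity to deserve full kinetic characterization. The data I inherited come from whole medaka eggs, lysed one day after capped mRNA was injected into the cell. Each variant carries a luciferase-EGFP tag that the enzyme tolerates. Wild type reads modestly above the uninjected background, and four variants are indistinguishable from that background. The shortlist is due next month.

I cannot call those four inactive when even wild type barely registers. I need more enzyme first.

Since we lyse everything, protein made outside the embryo counts too. My best option is an ef1αA plasmid placed in the yolk, which should give around 3.5 times its cytoplasmic yield. Either change alone would disappoint me. In the cell, ef1αA roughly matches β-actin and mRNA, and neither of those benefits much from yolk delivery.

I will move the fusions into ef1αA Ds plasmids and give each one-cell egg 2–4 nL in the yolk, using 10 ng/µL DNA plus 100 ng/µL Ac mRNA. A quarter more eggs will cover the added deaths. After a day at 28°C, I will grind 40 fluorescent eggs, yolk and all, per 50 µL and assay the supernatant.

For the shortlist, I will subtract uninjected background and divide by luciferase from the same lysate, so expression differences do not masquerade as catalytic ones. The gain is not established for lactase, so I will first try wild type at both sites.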